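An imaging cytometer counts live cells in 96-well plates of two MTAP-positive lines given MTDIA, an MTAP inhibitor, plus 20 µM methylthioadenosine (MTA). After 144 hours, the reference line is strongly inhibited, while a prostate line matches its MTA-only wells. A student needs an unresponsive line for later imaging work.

**What would most people try first?** They would adopt the prostate line, since the reference worked.

**Why is that premature?** The reference validates only its own timing. Cells unaffected at six days can show nanomolar IC50s at twelve, possibly because extra MTAP initially protects them.

**What settles the choice?** Image a dose series with added MTA for at least 12 days, refreshing everything every 48 hours and replating to prevent crowding. Compare split-corrected counts with MTA-only wells on days 4, 8 and 12. Accept the line only if every curve stays flat.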